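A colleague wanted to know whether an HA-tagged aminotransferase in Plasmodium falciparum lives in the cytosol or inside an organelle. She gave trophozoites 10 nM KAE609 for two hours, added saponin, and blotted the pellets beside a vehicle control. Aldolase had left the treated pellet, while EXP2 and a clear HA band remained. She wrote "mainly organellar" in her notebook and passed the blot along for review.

That label could place a cytosolic enzyme in an organelle it never enters. Proteins escape through the permeabilized plasma membrane with unequal ease, so aldolase can be gone while another cytosolic enzyme lingers. Such an enzyme may partly remain even at 100 nM and clear at 1 µM, a dose that mitochondrial and apicoplast signals can survive.

She should repeat the experiment with vehicle, 100 nM and 1 µM KAE609 for 2 h, and judge from the highest dose. She needs synchronized 30–34 h trophozoites in normal-sodium medium and a saponin lot that releases aldolase only after drug treatment. She should add saponin directly to 0.05%, wash twice in PBS, dissolve the pellets in 2% SDS and load equal parasite equivalents. Retention is treated HA/EXP2 divided by vehicle HA/EXP2. Any leftover aldolase calls for checking stage and saponin before adding more drug.

The dose guidance rests on isoforms of just one enzyme, so she should ideally confirm that a cytosolic version of her aminotransferase washes out completely.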